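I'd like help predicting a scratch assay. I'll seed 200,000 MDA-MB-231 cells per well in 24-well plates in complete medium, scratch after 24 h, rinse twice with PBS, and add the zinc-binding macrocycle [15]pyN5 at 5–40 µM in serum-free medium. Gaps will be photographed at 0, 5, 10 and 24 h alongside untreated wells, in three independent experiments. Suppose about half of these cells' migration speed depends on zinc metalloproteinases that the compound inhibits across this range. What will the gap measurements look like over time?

Let's follow a cell at the wound edge. It has spent a day spreading in a nearly confluent layer, then loses its neighbours, gets two brief rinses and finds itself without serum. Division slows, but MDA-MB-231 cells generally keep crawling for a day under these conditions.

Now we add the macrocycle. Could the cell be dying rather than slowing, with no serum to buffer zinc? This polyamine is charged at physiological pH, so it should strip intracellular zinc much less readily than a lipophilic chelator. At 40 µM or less, it also cannot exhaust the roughly millimolar calcium and magnesium supporting adhesion. Mimicking halved migration would require substantial injury within hours, which seems unlikely, especially at 5 µM. We would also see rounding and detachment in the photographs.

So we expect gaps to narrow in all wells, with treated cells advancing at about half the control rate. Differences will be small at 5 h and clearer at 10 and 24 h. As a rough illustration, control closure of 15%, 30% and 60% would correspond to 8%, 15% and 30% with compound. Doses should cluster if inhibition is nearly complete throughout, with lower doses nearer the controls if it is partial.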